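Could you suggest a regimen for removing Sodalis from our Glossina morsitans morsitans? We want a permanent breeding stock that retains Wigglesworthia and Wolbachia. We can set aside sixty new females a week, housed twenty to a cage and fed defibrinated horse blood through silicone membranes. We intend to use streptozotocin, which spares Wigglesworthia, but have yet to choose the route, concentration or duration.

The familiar fear with antibiotics in tsetse is sterility through loss of Wigglesworthia, and your choice of drug answers that.

What remains is that the treated insects must also be the parents of your stock. Selectivity among bacteria says nothing about what the host's organs will tolerate, so a regimen tuned entirely on bacterial measurements can pass every test and leave the animals barren.

If you simply raised the concentration while Wigglesworthia held steady, you would be led into just that position. Between 2.5 and 20 µg per ml of blood, its density is normal, but the ovaries waste away, probably because the drug harms them directly. Deposition ends after the first cycle, so sixty females would leave sixty larvae at the very most.

Feed 0.5 µg/ml continuously instead. Fecundity is maintained at that dose, and you get the clearance you need in the offspring. Start at emergence, medicate every meal at roughly 48-hour intervals, and continue after mating the females at three to four days. There is no need to inject.

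Run untreated cages alongside, and compare larvae per surviving female for two cycles or more, because a first larva can precede sterility. Keep every pupa, sorted by cycle. Screen offspring by exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls, and compare Wigglesworthia and Wolbachia per host genome with age-matched flies. Breed the cleared offspring together without antibiotic, and confirm that their progeny also lack Sodalis.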